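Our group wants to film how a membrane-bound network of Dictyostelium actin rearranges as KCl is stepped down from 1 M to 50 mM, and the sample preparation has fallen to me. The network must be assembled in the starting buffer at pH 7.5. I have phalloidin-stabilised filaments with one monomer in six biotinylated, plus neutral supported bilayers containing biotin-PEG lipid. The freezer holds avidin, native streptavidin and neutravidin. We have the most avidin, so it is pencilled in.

Since the starting salt is fixed, it has to decide which tube I thaw. All three proteins bind biotin tightly, but they differ in how readily a negatively charged filament can approach them.

Avidin is basic and recruits actin quickly at 50 mM KCl. At 1 M its attraction is screened, and I should expect an almost bare membrane. Native streptavidin is acidic, so it repels actin at low salt and loads well at 0.5–1 M. Neutravidin works at both ends of our range, which makes it my choice.

After coating with neutravidin and washing out the excess, I will feed in 10–100 nM filaments through a cut tip in ten-minute rounds until the density plateaus. The rinse will be five to ten chamber volumes at 1 M.

High salt cannot vouch for specificity, so I also need a biotin-blocked chamber. Little is established about intermediate concentrations, and I will check retention at every step. Otherwise I could mistake filaments detaching for the network rearranging.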